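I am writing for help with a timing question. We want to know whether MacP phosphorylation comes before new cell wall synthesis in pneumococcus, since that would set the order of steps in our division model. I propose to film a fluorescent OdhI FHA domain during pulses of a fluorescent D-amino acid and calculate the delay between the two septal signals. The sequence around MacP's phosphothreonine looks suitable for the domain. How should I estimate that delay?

Your septal trace arises as the probe collects on available phosphorylated targets, weighted by their concentration, accessibility and affinity. In pneumococcus, the OdhI signal depends on DivIVA phosphorylation. Even when MacP is given DivIVA's motif and is phosphorylated, it recruits nothing detectable, while DivIVA carrying MacP's motif still recruits weakly. Residues outside the motif also contribute. A suitable sequence therefore does not make this a MacP trace, and a precise delay would put the wrong protein into your model.

Assign the trace before fitting anything. Replace the phosphoacceptor threonines with alanine in MacP, DivIVA and any other candidate, using a separate strain for each. Confirm by anti-phosphothreonine blot that the other substrates remain phosphorylated. Then film the mutants alongside wild type under identical conditions.

Expect the DivIVA mutant to lose most or all septal fluorescence and the MacP mutant to change little. With that result, subtract the probe's half-rise time from the wall label's half-rise time in each wild-type cell. Enter that delay as the timing of recruitment dependent on DivIVA phosphorylation, and leave MacP out of the ordering drawn from these movies.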